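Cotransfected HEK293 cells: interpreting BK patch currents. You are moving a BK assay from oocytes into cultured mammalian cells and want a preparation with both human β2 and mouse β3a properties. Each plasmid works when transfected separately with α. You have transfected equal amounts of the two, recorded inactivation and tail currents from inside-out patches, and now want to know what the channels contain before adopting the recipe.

**Likely problem.** Equal input need not give equal incorporation. In oocytes, an equimolar mix of this pair appears essentially β2-like, even though β3a expresses well separately and inactivates two to three times faster. A missing slow tail therefore need not mean a bad plasmid.

**Remedy.** Hold α and β2 constant and titrate β3a upward, using the same DNA preparations and cell batch. Start with the 4-, 8-, 12- and 24-fold excesses suited to oocytes. The bias is unexplained and may differ in your cells, so adjust until the tails span intermediate amplitudes. Convert the doses Q2 and Q3 to an effective β2 fraction, p = sQ2/(sQ2 + Q3).

**Finding s.** Remove inactivation stepwise with trypsin, calling the fraction of final steady current f. Obtain τ2 and τ3 from single-β fits to [1 − exp(−t/τ)]^n, confirming distinct rates and n near four. Let a = exp(−t/τ2) and b = exp(−t/τ3). Across all doses at once, with only s adjustable, compare mixing, [1 − pa − (1 − p)b]^4, against segregation, p(1 − a)^4 + (1 − p)(1 − b)^4.

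**Verification.** Trust the inferred composition only if one s leaves acceptable residuals at every dose.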